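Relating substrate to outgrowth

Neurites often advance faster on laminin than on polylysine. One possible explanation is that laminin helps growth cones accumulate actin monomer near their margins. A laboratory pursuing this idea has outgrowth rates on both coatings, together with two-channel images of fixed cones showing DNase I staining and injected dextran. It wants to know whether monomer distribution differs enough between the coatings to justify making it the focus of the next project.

A coating that rearranges organelles or filaments can change these images without redistributing monomer, since mitochondria and pointed ends both bind DNase I. Volume normalization cannot remove that binding, and blocking the probe with G-actin cannot distinguish monomers from ends. The essential step is to measure non-extractable signal in each region on each coating.

Prepare two sister groups per coating, each with roughly twelve cones, and replicate across cultures. Fix the first, dextran-loaded group with formaldehyde before permeabilizing it. Treat the second, still alive, for 3–5 minutes with 1% Triton X-100 in 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and 10 µM each of phalloidin and taxol. Match osmolarity using salts and sucrose, to about 1000 mOsm for marine neurons. Wash once, then fix. Label everything with 5 µg/mL DNase I, use identical imaging settings, and remove background.

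From the first group, obtain regional ratios R = DNase I/dextran, omitting nearly dextran-free pixels. Each cone's enrichment is E = R(periphery)/R(center). Obtain each region's f by dividing the second group's mean DNase I intensity by the first's. Use no dextran normalization here, as extracted cells have lost the marker.

A larger central f means E is probably too low. This is the tentative expectation for growth cones, although it rests on one cell type. A larger peripheral f means enrichment may be spurious.

Compare coatings using both E and E × (1 − f(periphery))/(1 − f(center)), bootstrapping both groups and reporting f. This adjustment has not been validated, and it presumes that extraction removes every monomer while sparing other sites. A difference that disappears after adjustment is a weak basis for a project.

Finally, image fixed cells before and after permeabilization to exclude regional dextran loss. Six minutes in 500 nM jasplakinolide should level a gradient maintained by turnover. Even a robust gradient does not reveal how much monomer can polymerize.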